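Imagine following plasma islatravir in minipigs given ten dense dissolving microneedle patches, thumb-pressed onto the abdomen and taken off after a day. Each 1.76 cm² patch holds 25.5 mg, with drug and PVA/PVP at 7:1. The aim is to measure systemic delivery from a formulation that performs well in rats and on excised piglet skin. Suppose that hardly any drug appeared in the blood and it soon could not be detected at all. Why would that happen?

Start with where the drug can go. The applied load L is 255 mg. Some amount R comes away on patches, dressings and wipes, so the absorbed amount A must satisfy A ≤ L − R.

Undissolved tips that remain on the backing count towards R. In living minipig skin, these tips of mostly poorly soluble drug can take two days or more to dissolve. At 24 hours R is therefore most of L, and A is below 1% of it, or less than about 2.5 mg. Little is left behind to sustain plasma levels.

The bench and rodent models mislead because R falls faster in them. The same patch gives up around a third of its load to excised piglet skin in a day, and smaller patches deposit their tips in rats. Perhaps thick minipig skin without eccrine sweating offers too little water, or perhaps insertion is incomplete, but both ideas await testing.

The procedure follows from the need to reduce R.

1. Extend covered wear to 48 hours. This dissolves most tips and gives detectable plasma drug for no less than five days.
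2. Inspect the tips and measure R, using unworn patches to verify L. About 100 mg will still be in the patches. This tells you how complete release was, but not what slowed it.
3. Follow plasma for five days or more and calculate the area under the curve, AUC.
4. Because L − R only bounds absorption, obtain A from intravenous data: A = intravenous dose × AUC(patch) ÷ AUC(intravenous).
5. Calculate A ÷ L for every animal, anticipating about 0.05 to 0.60.

Nothing in this reasoning makes 48 hours the optimum, and a different patch needs its time established in the live target species. For these patches on minipigs, use 48 hours.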